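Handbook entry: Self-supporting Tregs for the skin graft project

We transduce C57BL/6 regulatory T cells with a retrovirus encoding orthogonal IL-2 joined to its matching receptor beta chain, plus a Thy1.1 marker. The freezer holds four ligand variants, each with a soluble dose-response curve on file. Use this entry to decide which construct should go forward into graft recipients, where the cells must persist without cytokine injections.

1. Clone all four variants, including the feeblest. Soluble potency can rank fusions backwards: a weak ligand may sustain signaling while a potent one leaves cells effectively starved.

2. Pair each with glycine-serine and CD25-derived linkers long enough to span the modeled gap between termini. Ligands prefer different linkers, so a single linker cannot rank them.

3. Withdraw IL-2, keeping starved and fed controls. Stain phospho-STAT5 at 15–18 hours after transduction and around day three to distinguish fading signals from those that never start.

4. Examine Thy1.1-negative cells in each well, because tethered ligands can still stimulate neighbors.

5. Rank by the Thy1.1-positive fraction on withdrawal day five divided by that on day one. Confirm enrichment with Bcl-2 and dye dilution, since one positive phospho-STAT5 stain does not establish lasting support.

6. Verify that the winner still responds to native IL-2 and related cytokines. Confine expression to Tregs, because conventional T cells could become more damaging.

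Evidence for the reversal is narrow and identifies no ideal affinity, so let step 5 decide.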